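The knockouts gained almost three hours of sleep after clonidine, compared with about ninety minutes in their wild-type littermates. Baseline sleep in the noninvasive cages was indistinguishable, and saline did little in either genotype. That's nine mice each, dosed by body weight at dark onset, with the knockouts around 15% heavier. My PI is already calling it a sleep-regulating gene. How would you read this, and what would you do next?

The knockouts look more sensitive to clonidine, but it's too early to call this a sleep-regulating gene. Clonidine causes sedation and hypothermia, and noninvasive cages can score a cold, still, awake mouse as asleep. My bet is a stronger alpha-2 adrenergic response, with only some of the extra time being sleep.

First confirm the genotype by treatment interaction statistically, then work through these:

1. Record EEG/EMG and core temperature in six to eight mice per genotype, crossing over saline and clonidine. If the gap disappears on EEG, it was immobility. If the knockouts get colder, repeat at about 30°C.
2. Check exposure. The knockouts received 15% more drug, which could raise brain levels if their extra weight is fat, though probably not enough to double the response. Plot response against weight within each genotype today, then measure plasma and brain clonidine.
3. Compare roughly 0.03, 0.1 and 0.3 mg/kg. A leftward shift at matched exposure supports altered sensitivity, and a normal response to zolpidem would argue against general susceptibility to sedatives.
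4. Measure rebound sleep and NREM delta power after six hours of sleep deprivation from lights-on, since normal baseline totals can hide a homeostatic defect.

A drug-free EEG difference would give your PI a real case. Until then, I'd call it an enhanced response to clonidine.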